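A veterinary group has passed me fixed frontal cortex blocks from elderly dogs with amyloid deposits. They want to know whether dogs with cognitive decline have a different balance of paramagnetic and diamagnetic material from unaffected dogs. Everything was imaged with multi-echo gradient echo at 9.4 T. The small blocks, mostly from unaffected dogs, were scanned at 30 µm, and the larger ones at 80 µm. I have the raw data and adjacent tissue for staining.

Separated susceptibility components are fitted from each voxel's signal, so their regional means need not survive a change in voxel size. In fixed amyloid-model mouse cortex, moving from 30 to 90 µm makes DECOMPOSE-QSM report more paramagnetic susceptibility (PCS) and less diamagnetic magnitude (|DCS|). Simple cancellation would have lowered both. Since my impaired dogs mostly have coarse scans, pooling the blocks could create an apparent iron excess.

I cannot assume dogs behave like mice. The mouse evidence is thin, and the likely explanation involves diluting small, mainly diamagnetic plaques and undersampling their fields. Canine deposits are often diffuse, so I must measure the direction and size here.

First, I will denoise the complex images and discard noisy late echoes, starting with a window of about 3–15 ms.

Second, I will truncate the k-space of each 30 µm block to give 45, 60 and 80 µm versions with an unchanged field of view.

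Third, every version, and every native coarse scan, goes through its own unwrapping, background removal, per-echo inversion and decomposition. Kernels keep the same width in millimeters. Binning finished maps would largely preserve their means and hide what I am looking for.

Fourth, I will outline matching gray matter, omit vessels and artifacts, and graph net susceptibility, |DCS|, PCS and the fraction |DCS|/(|DCS|+PCS) against voxel size. Any drift within a block comes from the measurement.

Fifth, I will confirm that PCS plus signed DCS is close to the echo-averaged map, although that cannot validate the split. Amyloid and ferritin stains will help me interpret components that are specific to neither substance.

Finally, I will compare impaired and unaffected dogs using only the 80 µm reconstructions, and send the veterinarians the resolution curves with the answer.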